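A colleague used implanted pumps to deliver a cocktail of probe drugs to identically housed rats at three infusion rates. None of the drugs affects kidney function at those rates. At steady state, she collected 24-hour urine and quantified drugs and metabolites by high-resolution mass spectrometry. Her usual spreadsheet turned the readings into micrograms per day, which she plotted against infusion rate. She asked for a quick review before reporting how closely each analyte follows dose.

Reporting only these plots could understate how well most analytes follow dose. Daily amounts inherit errors from incomplete collection, while matched housing and all-day sampling have probably evened out much of the dilution. Polar metabolites may improve by mere hundredths in R², and can also deteriorate, so their scatter should not be presumed to reflect hydration.

She should refit the original concentrations in the same rats and bootstrap each R² difference within infusion groups. Evidence across designs is sparse, which makes that check worthwhile. Concentration should stand unless amount clearly wins.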